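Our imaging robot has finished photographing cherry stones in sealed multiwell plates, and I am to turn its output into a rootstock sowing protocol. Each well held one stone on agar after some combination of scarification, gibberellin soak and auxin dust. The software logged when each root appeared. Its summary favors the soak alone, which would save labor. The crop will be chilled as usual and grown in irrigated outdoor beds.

Keep the full combination in contention until it has been tried in the beds: that will be my advice. A sealed well is effectively a tiny Petri dish. Nothing drains and nothing dries, so even perfect imaging cannot tell me how the treatments rank under irrigation. The soak alone could fail outdoors, while steps that looked worthless on agar could succeed together.

I will take doses from the plates. Then I will randomize bed rows among untreated stones, each step alone, scarification with gibberellin, and all three, allowing roughly 70 stones per treatment and chilling them alike. Scarification comes first, then the soak, and the dust goes on last so that it is not rinsed off.

After two months or more of growing weather, I will compare living plants per stone sown. My binomial model of plates and beds will include a treatment-by-setting interaction, and the beds will govern the protocol. Evidence for such reversals is narrow, and cherry may behave differently. These rows will tell me whether we can really save that labor.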